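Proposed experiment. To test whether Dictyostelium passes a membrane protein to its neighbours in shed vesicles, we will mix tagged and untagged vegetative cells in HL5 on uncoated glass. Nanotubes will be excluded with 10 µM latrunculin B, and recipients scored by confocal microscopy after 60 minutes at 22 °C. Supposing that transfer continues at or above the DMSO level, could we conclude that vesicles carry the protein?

Comments. This is an argument by elimination, and it is only as good as the evidence that the rival route is shut. Inhibiting one of that route's components is weak evidence, because cells may maintain it by other means. Whatever it then carries gets credited to the favoured explanation.

The rival here is the nanotube, and in Dictyostelium this dose of latrunculin B increases tubes around 25-fold. Microtubules may be what holds them up. Continued or greater transfer would thus fit passage through tubes just as well, and would not establish a role for vesicles. To make the result informative:

1. Exclude tubes with 50 µM cytochalasin D, present for the whole hour. Do not substitute latrunculin A, which permits them at 5 µM.
2. Include vehicle, 10 µM latrunculin B and both drugs together, with identical DMSO.
3. Image about 1,000 live cells per arm in z-stacks. Expect abundant tubes with latrunculin alone, and essentially none wherever cytochalasin is present.
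4. Once that is confirmed, treat transfer that persists in cytochalasin D as evidence for a route other than tubes, and test separately whether it is vesicles.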